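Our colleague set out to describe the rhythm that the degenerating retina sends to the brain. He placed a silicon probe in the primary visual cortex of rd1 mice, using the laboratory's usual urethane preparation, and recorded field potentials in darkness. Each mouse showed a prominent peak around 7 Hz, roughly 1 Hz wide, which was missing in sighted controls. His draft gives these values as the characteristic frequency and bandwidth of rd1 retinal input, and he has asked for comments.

Repeat the recordings under ketamine/xylazine before calling these values characteristic. Moving the electrode to cortex does not escape the anaesthetic's effect on the retinal rhythm. Urethane slows that rhythm to 7-8 Hz and makes its peak about 4 Hz narrower, just as the draft describes. With ketamine/xylazine, the retinal peak lies at 10-15 Hz, consistent with isolated retina, and spans about 5 Hz, with or without paralysis and ventilation.

Induce intraperitoneally with 87.5 mg/kg ketamine and 10 mg/kg xylazine, and supplement with 10% ketamine doses within the hour. Avoid benzodiazepines, isoflurane and barbiturates, which enhance GABA-A inhibition. Add a corneal electrode to confirm that the cortical peak follows the eye's. For both sites, average five-second spectra and fit log power as an aperiodic background plus Gaussians. Report each mean and a width of 2.355 standard deviations.

The existing data still show that an oscillation is present, but they should not be pooled with the new set. Direct evidence on the anaesthetics is scant, and awake values would need their own recordings.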